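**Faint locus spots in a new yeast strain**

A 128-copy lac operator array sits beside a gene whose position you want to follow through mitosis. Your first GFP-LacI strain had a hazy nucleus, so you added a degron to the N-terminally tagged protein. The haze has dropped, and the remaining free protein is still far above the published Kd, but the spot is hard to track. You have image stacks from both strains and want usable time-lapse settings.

**Likely cause.** Degrading bound LacI empties operators, acting as an extra off-rate:

Kd,app = (koff + kdeg)/kon,

where koff, kdeg and kon are the dissociation, degradation and association rate constants. LacI lets go slowly, so turnover can dominate. Spots can be dimmer by an order of magnitude at the same free concentration, far more than incomplete GFP maturation explains. Published affinity misses this loss.

Longer exposure is a poor remedy. When background shot noise dominates, a tenfold dimmer spot needs about a hundredfold longer exposure.

**Fix.** Most importantly, remove the degron and express stable protein from a weak promoter. Then move GFP to the C-terminus, away from the DNA-binding domain, and use symmetric operators. Each can help severalfold below saturation. Nucleosome exclusion adds little, so leave it until last.

**Set the expression level.**

1. Image a range of expression levels with identical settings, including unlabelled cells for autofluorescence. Analyse each variant separately.
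2. In each cell, integrate the background-subtracted spot and a surrounding nuclear ring.
3. Find the plateau where spot intensity stops rising with background. Assume two molecules per operator, giving N = 256 here.
4. Calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number). Express the volume in litres for a molar result.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, report only an upper bound on Kd,app.
6. Choose the lowest expression near saturation.

**Check.** The plateau should scale with operator number, and concentrations should agree with tagged proteins of known abundance. Incomplete occupancy at the plateau inflates the estimated Kd.

The evidence for the size of the penalty is limited to one degron on LacI in yeast, and the degron may also hinder binding directly. Measure the brightness ratio at matched background instead of calculating it from half-life.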